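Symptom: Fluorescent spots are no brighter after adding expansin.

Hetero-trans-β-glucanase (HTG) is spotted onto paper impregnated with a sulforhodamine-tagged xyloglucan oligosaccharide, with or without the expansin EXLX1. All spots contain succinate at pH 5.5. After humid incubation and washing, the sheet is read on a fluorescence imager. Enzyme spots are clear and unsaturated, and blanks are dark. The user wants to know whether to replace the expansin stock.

Every spot is at HTG's pH optimum, where even active EXLX1 may add nothing detectable. Stimulation is more likely near pH 4.5 and, less strongly, at 6–6.8. Keep the stock and spot a grid at pH 4.5, 5.5, 6.0 and 6.8, giving each row triplicates with expansin and with matched buffer. Stop while signal is still rising linearly, subtract inactivated-enzyme spots, and compare treatments within each row by ratio and difference. This pattern rests on sparse evidence, so let the whole grid identify the responsive pH for your proteins.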